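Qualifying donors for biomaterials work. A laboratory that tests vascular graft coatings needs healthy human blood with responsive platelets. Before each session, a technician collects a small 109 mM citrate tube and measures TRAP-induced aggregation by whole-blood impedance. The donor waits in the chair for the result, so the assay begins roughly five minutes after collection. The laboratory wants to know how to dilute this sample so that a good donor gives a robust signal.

The age of a citrated sample decides which diluent suits it. For this screen, use calcium-free 154 mM NaCl. Add 300 µL, prewarmed, to 300 µL of blood and hold the mixture at 37 °C for three minutes. Start aggregation with 20 µL of 1 mM TRAP-6 and integrate the curve over six minutes.

Replacing the calcium bound by citrate sounds sensible, and saline containing 3 mM CaCl₂ does strengthen responses once blood has stood for 30–120 minutes. At five minutes, however, that mixture delivers only about 70% of its eventual response. Plain saline needs no such wait and appears to yield more aggregation. Adding calcium could therefore make a suitable donor look unresponsive, particularly against a limit derived from rested samples.

Set the acceptance limit using the same tube, diluent, agonist and delay as the screen. Because support for the early reversal is limited, first test divided samples from several donors in both diluents at five and 30 minutes, and estimate the mean within-donor difference, with a confidence interval, for each time.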